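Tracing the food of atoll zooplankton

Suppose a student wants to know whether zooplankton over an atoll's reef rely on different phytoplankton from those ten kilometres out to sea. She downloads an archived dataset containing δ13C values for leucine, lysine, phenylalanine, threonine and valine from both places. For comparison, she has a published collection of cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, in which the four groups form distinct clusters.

It is tempting to keep the shared amino acids and trust those clusters. However, the published separation also used isoleucine, and without it diatoms and prasinophytes overlap. The identity of the missing compound is what counts, since omitting lysine instead leaves all four groups distinct. If reef animals rely on diatoms and oceanic animals on prasinophytes, her panel could hide exactly the difference she seeks.

This behaviour is known from only one library, so she should test it. First, she subtracts each culture's mean across all six amino acids from its values, drops one redundant column and fits a linear discriminant analysis. She then repeats the procedure from the raw values of her five. In the two leave-one-out confusion matrices, she counts how often diatoms and prasinophytes are mistaken for each other, which overall accuracy can obscure.

If they merge, she must obtain isoleucine or report a combined source. Alternatively, she can forgo assignment and compare each centred amino acid between locations, which tests for a difference without identifying the algae responsible.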